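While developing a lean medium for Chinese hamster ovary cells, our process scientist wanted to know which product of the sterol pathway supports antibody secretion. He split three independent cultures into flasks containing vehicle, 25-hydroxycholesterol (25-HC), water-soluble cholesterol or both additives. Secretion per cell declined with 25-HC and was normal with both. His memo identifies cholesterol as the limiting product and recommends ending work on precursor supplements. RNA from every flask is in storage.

The recommendation is premature. A supplement identifies the missing product only if the pathway remains blocked while the supplement is present. Soluble cholesterol can lift the repression that 25-HC imposes on SREBP-2 targets, so the recovered flasks might be making the precursors again. This happens in human T cells for unknown reasons, and hamster cells in this medium need their own check.

Use the stored RNA to quantify Ldlr, Hmgcs1, Fdft1 and Dhcr7 with hamster primers, above all in the flasks given both additives. Subtract the reference Ct from each target Ct to get ΔCt, then express 2^(−ΔCt) relative to the vehicle flask from the same culture.

Normal secretion alongside persistently low transcripts would support the memo. Normal secretion alongside restored transcripts would leave it unclear whether the supplement fed the cells, restarted synthesis or neutralised the oxysterol. In that event, keep the precursor work open and ask whether a statin lowers secretion in a way that mevalonate reverses. Assay the cells' cholesterol before describing them as depleted.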